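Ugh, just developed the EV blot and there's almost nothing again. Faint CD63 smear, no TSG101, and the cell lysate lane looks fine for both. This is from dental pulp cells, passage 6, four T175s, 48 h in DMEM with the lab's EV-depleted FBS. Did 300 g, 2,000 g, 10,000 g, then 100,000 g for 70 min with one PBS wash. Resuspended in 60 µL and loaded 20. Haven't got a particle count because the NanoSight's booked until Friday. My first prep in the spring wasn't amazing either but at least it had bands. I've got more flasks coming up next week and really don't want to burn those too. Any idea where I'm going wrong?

My best bet is too little material, with much of it lost in the wash. Four T175s give a small, often invisible pellet, and a second spin can easily halve it. Your lysate lane suggests the antibodies and transfer are fine, and CD63 normally smears, so you probably have a few EVs with TSG101 below detection.

Next week, skip the wash for the blot sample, accepting some extra albumin. Mark where the pellet will sit, spin for two hours, pipette off the supernatant promptly and resuspend in 25 to 30 µL. Load as much as fits. For a blot alone, lyse directly in the tube. Check that the rotor and speed match spring's too.

The next suspect is lower secretion, especially if the spring cells were younger. If these look large and flat or grow slowly, thaw P3 or P4. Start collecting at 70 to 80% confluence in about 15 mL per flask, and pool two 48 h harvests if they stay healthy. If they only struggle after the medium switch, try another batch of depleted FBS. Ask how it's made, too. Filtering at 100 kDa strips most serum protein, including growth factors, and may lower growth and yield even with normal viability. If yours is made that way, compare 48 h cell counts against regular FBS in spare wells, and switch to PEG-depleted or ultracentrifuged serum if they lag.

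Before committing the flasks, save 5 µL of your remaining sample for Friday and run the rest for TSG101, reduced, with overnight primary and a sensitive substrate. Include any spring leftovers. As a rough guide, you want 10⁹ to 10¹⁰ particles per lane. Well below that points to yield, while plenty of particles without bands suggests serum carryover or weak detection. Unconditioned medium processed alongside the next prep will show the serum contribution. Keep CD63 samples non-reduced, since many antibodies need that.

Save every supernatant next time until you've seen the blot. If it's still faint, concentrate the 100,000 g supernatant on a 100 kDa filter, clean it up by size exclusion and blot the reconcentrated EV fractions. Markers there mean poor pelleting, so switch to that method. Otherwise, go to eight flasks of younger cells.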